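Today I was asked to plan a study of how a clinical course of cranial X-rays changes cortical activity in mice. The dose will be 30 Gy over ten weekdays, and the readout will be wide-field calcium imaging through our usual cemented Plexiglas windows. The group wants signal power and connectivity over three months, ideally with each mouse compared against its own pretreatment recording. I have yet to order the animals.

A quick before-and-after result could count damage to the window as damage to the brain. Irradiation can degrade the implant's optics, and haze and noise would lower both amplitude and correlation. Shams would falsely reassure me, since their windows receive no dose.

I will therefore give up the pretreatment recording and randomize age-matched mice to radiation or sham anesthesia before any surgery. Both groups get windows about one to two weeks after the last fraction, an unvalidated interval that I will adjust for skin condition and weight. After healing and a week of head fixation practice, I will image them side by side at four, eight and twelve weeks after treatment.

Each visit needs fixed-setting checks of brightness, reflectance and vessel sharpness, followed by hemoglobin correction. Loss across all frequencies would make me question the optics, while selective loss above the noise floor would favor biology.

Support for this precaution is only preliminary. Still, I would restore the baseline only after seeing exposed and sham windows remain optically equivalent in living mice throughout follow-up.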